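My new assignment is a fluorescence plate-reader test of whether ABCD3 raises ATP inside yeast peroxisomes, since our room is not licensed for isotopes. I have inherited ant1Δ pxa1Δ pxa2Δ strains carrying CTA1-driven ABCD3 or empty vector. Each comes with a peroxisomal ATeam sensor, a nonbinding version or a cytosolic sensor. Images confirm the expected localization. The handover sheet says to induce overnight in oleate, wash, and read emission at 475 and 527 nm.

The line I need to change is the overnight culture. Whatever detector I use, oleate will load the cells with oleoyl-CoA, an ABCD3 substrate thought to compete with ATP. The sensor could faithfully report no increase even though the transporter is capable of supplying ATP. I cannot count on washing to remove the effect, and an ABCD1 control would not expose it because ABCD1 works after oleate growth.

So I will take selective 0.5% glucose precultures, grown for at least 24 hours, into 2% ethanol medium overnight at 28°C. I will add neither fatty acids nor Tween 80, which is another source of oleate.

For reading, the cells go into MES with 2% glucose. After background correction, my signal is the active sensor's 527/475 nm ratio minus the nonbinding sensor's ratio. I will compare ABCD3 with identically grown vector cells and check that their cytosolic ATP is similar.

The case for ABCD3 rests on octanoate oxidation alone, so a sensor response is not guaranteed. I will reserve wells for cultures given ethanol plus oleate, where competition should reduce any difference.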